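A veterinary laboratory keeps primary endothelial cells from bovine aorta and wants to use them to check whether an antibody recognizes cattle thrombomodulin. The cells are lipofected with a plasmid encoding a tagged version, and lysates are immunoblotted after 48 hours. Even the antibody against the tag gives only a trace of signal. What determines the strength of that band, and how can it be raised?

Most people would first add more plasmid. To see why that is unreliable, write the signal roughly as:

Band intensity ∝ surviving cells × plasmids delivered per cell × protein made per plasmid.

Longer exposure to complexes can raise the second factor while cutting the first. More DNA probably lowers the third, because cytosolic DNA triggers cGAS–STING, then TBK1/IKKε, then an interferon response that suppresses expression.

It follows that DNA should stay low, at 2.5 µg per million cells, with complexes removed after 4 hours. The third factor is protected by adding the TBK1/IKKε inhibitor MRT67307 at 5 µM immediately before the complexes, in complete medium. Because internalized DNA remains after rinsing, the replacement medium must also contain 5 µM inhibitor. Treatment beyond about 24 hours adds nothing, so wash then and lyse at 48 hours.

Human aortic endothelial cells gain about four- to fivefold, but the mechanism is inferred and cattle cells may differ. Titrate from zero to 5 µM at this DNA dose and double it, immunoblot, and keep the lowest doses giving adequate signal in healthy cells.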